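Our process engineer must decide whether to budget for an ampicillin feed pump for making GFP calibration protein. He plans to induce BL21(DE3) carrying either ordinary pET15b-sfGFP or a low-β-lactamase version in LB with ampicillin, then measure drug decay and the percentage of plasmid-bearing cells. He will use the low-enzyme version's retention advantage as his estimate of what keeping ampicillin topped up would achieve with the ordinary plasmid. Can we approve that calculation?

The estimate assumes that lingering ampicillin produces the advantage. In this system, essentially the same advantage appears without ampicillin, so it cannot stand in for the benefit of a pump.

Have him induce both plasmids in drug-containing and drug-free LB. For each medium, he should calculate selective colonies divided by plain colonies and subtract the ordinary plasmid's value from the other's. Similar differences mean that selection in the production culture is not responsible. Whether feeding would help remains a separate, untested question. Do not approve the purchase on this calculation.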